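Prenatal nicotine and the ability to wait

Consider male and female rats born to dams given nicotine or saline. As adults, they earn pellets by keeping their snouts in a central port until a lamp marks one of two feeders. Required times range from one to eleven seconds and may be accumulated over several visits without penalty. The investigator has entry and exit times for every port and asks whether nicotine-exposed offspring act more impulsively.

A rat that fails to wait may reach a feeder before the lamp, producing a false alarm. Several times more often, it withdraws and returns promptly without reaching a feeder, producing a premature initiation. Exposure can raise initiations clearly while barely shifting false alarms, so feeder counts alone can understate the impairment. Score and report both as principal outcomes.

Working blind, use withdrawal durations, and video where available, to exclude flicker and long absences without erasing brief movements. Discard correction trials and divide each rat's totals by its trial count, retaining multiple events within trials.

Next, graph the rates by scheduled hold. Differences may emerge only when waiting is difficult, so analyze short and long holds separately, using a predetermined boundary such as four seconds. Test nicotine, hold length and their interaction, allowing for sex, litter and repeated observations. Check influential animals, completed trials and mean reaction times before interpreting the result.

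This scoring may not transfer to tasks that punish withdrawal, and separating impulsivity from hyperactivity requires an independent activity measure.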